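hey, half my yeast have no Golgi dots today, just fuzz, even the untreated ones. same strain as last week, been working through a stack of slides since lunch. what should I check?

My first bet is that the cells are starving on the slides, if you mounted the stack in advance. Yeast packed under a coverslip soon run short of glucose and oxygen, and peripheral Golgi proteins such as Sec7 and the clathrin adaptors can come off the membrane within minutes of energy running low. That would affect your untreated cells too.

Mount a fresh sample from a shaking, log-phase culture in synthetic medium with 2% glucose, look immediately, and compare it with an old slide at the same settings. If only the fresh one has dots, the wait is the problem. You can also wick fresh medium under the old coverslip, since dots returning within about ten minutes points strongly to starvation. Dried or squashed cells look misshapen in brightfield and usually won't recover.

If the fresh slide is fuzzy too, check the culture and medium. Cells may have overgrown since lunch, settled in a tube on the bench, or been washed into water or PBS. Dilute to an OD600 of about 0.2 in fresh medium and allow three to four hours of shaking. Failing that, restart from a fresh streak of the frozen stock with a new batch of medium.

The other candidate is the optics, particularly if whole fields are blurry, because oil collects bubbles and stray medium over a long session. Clean the objective, apply new oil and check some beads. Sharp dots in neighbouring cells rule this out, though do focus through the fuzzy cells before scoring them.

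From here on, make each slide just before imaging and finish it within five to ten minutes, staggering treatments to match. For longer sessions, use a concanavalin A coated glass-bottom dish with 2 mL of medium, and image an untreated control at both the start and end. Sort today's images by time to see when the fuzz began, and repeat the affected comparisons, since slide age could pass for a treatment effect.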